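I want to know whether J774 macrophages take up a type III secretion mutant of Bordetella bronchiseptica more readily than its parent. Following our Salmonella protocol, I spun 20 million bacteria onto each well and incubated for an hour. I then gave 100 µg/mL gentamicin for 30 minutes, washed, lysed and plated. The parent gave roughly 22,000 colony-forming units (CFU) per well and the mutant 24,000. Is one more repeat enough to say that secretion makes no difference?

Calling these strains equal could erase a real difference, because most of your colonies may come from bacteria that never entered a cell. True recovery can be only 0.01%, or 2,000 CFU from your inoculum, whereas even 99.9% killing leaves 20,000. Rinsing will not remove those stuck to the macrophages.

Set the dose before repeating anything. Incubate 20 million bacteria of each strain in cell-free assay medium with 0.25, 0.5, 1 and 2 mg/mL gentamicin for 30 minutes at 37 °C. Wash away the drug and plate everything. Adopt the lowest concentration that repeatedly gives no colonies for either strain. Expect about 1 mg/mL, although the evidence for that figure is narrow.

Also drop the spin. It hastens damage by the cytotoxic parent, letting gentamicin enter cells and kill the bacteria you want to count. Infect at about 100 bacteria per cell for an hour, and check before lysis that lactate dehydrogenase release matches uninfected wells. Then compare 100 × recovered CFU / input CFU, and confirm any difference by microscopy that separates internal from attached bacteria.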